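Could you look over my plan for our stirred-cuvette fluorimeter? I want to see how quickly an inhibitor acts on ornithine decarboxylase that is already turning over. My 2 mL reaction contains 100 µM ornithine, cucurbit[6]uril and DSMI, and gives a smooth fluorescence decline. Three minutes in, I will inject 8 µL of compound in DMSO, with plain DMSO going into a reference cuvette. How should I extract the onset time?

Your fluorescence comes from dye held in cucurbit[6]uril, and DMSO competes for that cavity. The injection gives 0.4% DMSO, leaving roughly 1/(1 + 0.4/0.056), or an eighth, of the signal. Both cuvettes will dim and flatten, and subtracting the reference cannot recover the lost range.

First, titrate DMSO against dye alone and against the complex, with and without saturating putrescine. Expect a limit near 0.005%, although that figure has limited support and varies with conditions.

If the compound dissolves in water, inject it that way and keep recording continuously. Otherwise, run the reaction without reporter, take timed aliquots before and after injection, dilute each at least 80-fold (0.4/0.005) into reporter, and read promptly.

That leaves at most 1.25 µM putrescine, so check early-time sensitivity with standards matched for ornithine and solvent. Also confirm that diluted vehicle and compound, without enzyme, preserve both brightness and the response to added putrescine.

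Then plot product against time and find when the rate departs from the reference. Your sampling interval limits the time resolution.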